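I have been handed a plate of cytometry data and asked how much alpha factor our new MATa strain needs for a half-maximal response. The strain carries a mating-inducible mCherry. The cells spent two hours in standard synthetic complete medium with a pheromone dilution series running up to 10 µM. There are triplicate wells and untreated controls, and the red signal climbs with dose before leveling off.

I will fit the dose-response curve directly, using each well's median single-cell red signal minus the untreated value. A Hill curve will give me the half-maximal concentration, and the triplicates will show its spread.

I would distrust the red signal if the wells also held concentrated sorbitol, since that mixture with pheromone can kill a sizable minority of cells, and dead ones can glow red. Then I would switch to KCl and measure survival. These cells sat in standard medium without added osmolyte, so I can read the rise as reporter induction.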